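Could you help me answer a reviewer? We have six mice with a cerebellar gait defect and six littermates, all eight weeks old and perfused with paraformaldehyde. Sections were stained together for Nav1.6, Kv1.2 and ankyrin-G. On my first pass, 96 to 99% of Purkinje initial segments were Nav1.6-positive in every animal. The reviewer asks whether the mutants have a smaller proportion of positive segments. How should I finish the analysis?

Almost every segment is already positive in both genotypes, so your existing slides can answer the question. Paraformaldehyde and weak antibodies cause trouble when they make channel-containing segments look negative, which can create a false deficit. That would call for restaining with glyoxal fixation and a better antibody. You have no such shortfall to explain, so proceed with an ordinary count.

1. Have a colleague code the images so that you score without knowing genotype. Sample the same lobules and a similar number of fields from each mouse.
2. Identify segments with the Nav1.6 channel switched off. Use the Kv1.2-positive pinceau beneath each Purkinje cell, because ankyrin-G also labels many structures in the granule layer. Note that pinceaux are present in both groups as you compile the results.
3. Exclude segments cut off by the section surface or image edge, applying the same rule throughout.
4. Switch Nav1.6 on and score each segment against local background with one fixed criterion. Your routine negative control should show no comparable signal.
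5. Divide positive segments by all Kv1.2-identified segments in each animal and multiply by 100.
6. Decode the files, plot all twelve values, and give the difference between genotypes with its confidence interval. Your sample size is six per group, because segments from one mouse are not independent replicates.

If the blind count agrees with your first pass, tell the reviewer that Nav1.6 is detectable at nearly all Purkinje initial segments in both genotypes. The interval will show how large a difference remains compatible with the data. Include representative images, and list the fixative, antibody and dilution in the methods.

Keep the statement about the proportion of positive segments. It does not establish equal channel amounts or equal sodium current, and a later question about function would need recordings. This request needs no new tissue.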